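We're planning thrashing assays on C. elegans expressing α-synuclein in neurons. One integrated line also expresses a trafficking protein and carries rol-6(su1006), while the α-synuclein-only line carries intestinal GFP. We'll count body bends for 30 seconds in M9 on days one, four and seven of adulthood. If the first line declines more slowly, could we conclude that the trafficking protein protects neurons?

You would have shown that two strains differ, but their co-injection markers differ as well as their cargo, and one of those markers acts on the very behavior you measure. Whenever a label and an intervention always occur together, either could account for the outcome. Nor can you safely guess which way the label pushes.

Your slower decline could thus belong to the trafficking protein, to rolling, or to both. It's tempting to argue that Rollers start with a handicap, so any advantage must be real, but that could lead you to report neuroprotection where there is none.

The handicap argument fails in a related assay. With inducible Aβ in muscle, rol-6(su1006) strains paralyze later than strains with the same construct and an intestinal GFP marker, and so look protected. This is known from only a few strains, and its cause isn't established. It may not apply to neurons or thrashing, but it is good reason to check.

Make an α-synuclein-only Roller reference in the same background, confirm comparable α-synuclein levels, and assay it alongside your two lines in at least three independent runs. Comparing the two references should indicate whether the marker matters in your assay. If possible, repeat with a pair that both carry GFP, where a real benefit should keep its direction. Base any claim of protection only on pairs that share a marker.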